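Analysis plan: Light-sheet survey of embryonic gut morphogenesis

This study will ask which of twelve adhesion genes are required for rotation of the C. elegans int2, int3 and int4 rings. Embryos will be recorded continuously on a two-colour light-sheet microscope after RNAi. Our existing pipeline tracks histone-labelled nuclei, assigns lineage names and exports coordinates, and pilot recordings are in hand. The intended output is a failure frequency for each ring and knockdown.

The primary endpoint will be cell boundary position. Nuclei can become dorsal and ventral while their cells remain left and right, so even flawless tracking could report near-total failure as a weak effect. Every knockdown will therefore be recorded with contrasting gut and general membrane labels, since following up nuclear hits would never recover missed genes.

Volumes will be acquired at most eight minutes apart, from before 340 minutes, and scored at about 395–440 minutes once wild-type timing is confirmed. In transverse slices, the ventral neurons and the hypodermis between the dorsal muscles will define the midline.

A ring will count as rotated when both boundaries have moved in one direction, producing a dorsal and a ventral cell. Boundaries near the midlines will count as failure, and one shifted edge will not qualify as rotation. Following the original right cell will distinguish normal from reversed turns. Second rings with extra cells will be tabulated separately.

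Before analysing knockdowns against stage-matched controls, we will verify that this instrument reveals almost universal int3 and int4 failure in unc-6 embryos.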